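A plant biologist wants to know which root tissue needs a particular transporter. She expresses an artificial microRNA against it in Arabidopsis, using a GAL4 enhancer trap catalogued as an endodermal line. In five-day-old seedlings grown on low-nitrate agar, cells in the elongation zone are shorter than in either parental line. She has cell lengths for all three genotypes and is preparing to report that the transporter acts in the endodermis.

Most people would first confirm the result with a second microRNA. That tests whether the right gene was silenced, but following the chain of events shows why it cannot identify the tissue.

An enhancer turns on GAL4, GAL4 turns on the microRNA, and the transcript falls wherever this happens. The enhancer's activity may vary with age, region and medium, whatever the catalogue says. If tissue i contains N(i) cells and a fraction c(i) express GAL4, the number targeted is L(i) = c(i) × N(i). Cell length reflects the combined effect in all tissues where L(i) exceeds zero. Changing the microRNA leaves every L(i) the same, and the parental lines reveal none of them. They have to be measured.

1. Cross the driver to a UAS nuclear reporter in a color distinct from any marker it already carries.
2. Grow seedlings for five days on the same agar, under the same light and temperature.
3. Stain the cell walls and image the full depth of the elongation zone. Score the meristem separately.
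4. Assign every cell to a tissue by position and shape, without viewing the reporter. This gives N(i).
5. Count the labeled cells in each tissue to obtain L(i).
6. Calculate coverage as L(i)/N(i), and specificity as L(endodermis) divided by the sum of all L(i). Both are needed, since a driver can cover the whole endodermis and much of the cortex too.
7. Attribute the phenotype to the driver-expressing cells, naming each tissue with substantial labeling.
8. If several tissues qualify, repeat the knockdown with drivers that separate them, verified in the same way.

The counts identify candidate tissues, and the last step tests which of them matters. Because small RNAs can move between plant cells, even a clean pattern leaves some uncertainty about immediate neighbors.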